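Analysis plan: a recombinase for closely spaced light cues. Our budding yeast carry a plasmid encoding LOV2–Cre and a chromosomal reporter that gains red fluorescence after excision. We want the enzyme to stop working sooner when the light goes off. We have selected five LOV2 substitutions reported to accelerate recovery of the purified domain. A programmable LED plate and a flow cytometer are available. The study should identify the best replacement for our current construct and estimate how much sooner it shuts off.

We will assume that each substitution may increase dark activity. Recovery mutations often damage the switch, and irreversible excision accumulates throughout growth, so ranking lit samples alone could favor a broken construct. The evidence comes mainly from one fusion, and other labs report mixed results, so our first step tests this expectation.

1. We will screen all five candidates beside the parent, lit and unlit, in three independent cultures with equal growth times. Leaky or unresponsive variants will be removed before any kinetic work. We accept that few may remain.

2. We will hold cultures at 30°C, since warming can raise recombination substantially. Prolonged illumination will establish the ceiling, which plasmid loss can keep below 100%. We will report each dark fraction and, separately, induction = (light − dark)/(ceiling − dark).

3. Survivors will receive pulses every 10 or 60 seconds, with 10%, 25% or 50% illumination. Faster shutoff predicts a deficit across long gaps that closes as the gaps shorten. A persistent deficit suggests a weaker enzyme.

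4. We will model the active fraction as dp/dt = kon(1 − p) − koff·p. Here kon is proportional to intensity, about one per second in bright light and zero in darkness. Assuming saturated DNA sites, R = R0 × Σ C(4,j)·p^j·(1 − p)^(4−j), summed from j = x to 4, where x is the number of active subunits required. We will fit induction to 1 − exp(−∫R dt), with separate koff and R0 for each construct. This model omits dark activity, so it applies only to tight variants.

5. We will repeat the fit for x from one to four and check that the parent deactivates in tens of seconds. Because absolute rates depend on x, our main result will be the mutant-to-parent koff ratio and its range.

We will not substitute published rates, because a tenfold acceleration in isolated LOV2 may yield only about twofold in a fusion.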